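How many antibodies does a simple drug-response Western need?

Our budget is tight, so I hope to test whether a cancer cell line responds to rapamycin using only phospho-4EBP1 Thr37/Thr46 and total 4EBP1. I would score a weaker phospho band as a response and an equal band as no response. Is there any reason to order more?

Yes. That antibody pools singly and doubly phosphorylated 4EBP1. In gastric carcinoma cells, high-dose rapamycin raises the former and lowers the latter. Your line could do likewise, so equal bands don't establish resistance.

To see each form, combine isotope-labelled treated lysate 1:1 with unlabelled control, digest, pull down peptides with the same antibody, and read each form's heavy/light ratio by mass spectrometry.

For your yes-or-no question, order antibodies for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total RPS6, and score falling phosphorylation there as a response.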